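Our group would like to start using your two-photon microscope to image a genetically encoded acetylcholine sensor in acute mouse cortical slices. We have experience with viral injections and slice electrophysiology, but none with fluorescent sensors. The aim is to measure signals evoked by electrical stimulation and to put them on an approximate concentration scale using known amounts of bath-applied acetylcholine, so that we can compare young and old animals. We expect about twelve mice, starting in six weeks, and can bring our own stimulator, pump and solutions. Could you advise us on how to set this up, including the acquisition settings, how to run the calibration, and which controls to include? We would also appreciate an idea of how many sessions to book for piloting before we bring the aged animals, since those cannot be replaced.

I'd use GRAB-ACh3.0 and book about four pilot sessions with young mice: one for imaging and stimulation, two for calibration, and one full rehearsal. Inject AAV with a synapsin promoter now, since expression takes three to four weeks.

The main trap is that acetylcholinesterase destroys bath acetylcholine before it penetrates the slice. An uncorrected calibration therefore overestimates your evoked concentrations, possibly by different amounts at each age. Record evoked responses first, then add an inhibitor such as 5 to 10 µM neostigmine, with TTX to limit endogenous release. Let the baseline settle, and apply fresh acetylcholine from 10 nM to 100 µM, waiting for each plateau. Confirm saturation, then finish with atropine, which blocks this sensor, to estimate minimum fluorescence. Keep the original baseline as your reference, since the inhibitor can raise it.

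Start at 920 nm with a green emission filter, roughly 10 to 20 mW at the sample, and 15 to 30 frames per second, imaging 50 to 80 µm deep. Keep power, gain, depth and cortical layer consistent, and perfuse at 2 to 3 mL/min at 32 °C. Place the electrode 100 to 200 µm away and try single pulses and ten pulses at 20 Hz, leaving two minutes between trials.

For controls, include unstimulated runs for bleaching, TTX to confirm action potential dependence, and the nonbinding mutant sensor for pH and movement artifacts. Image uninjected old tissue too, because lipofuscin fluoresces strongly. A simultaneous red channel helps you mask it.

Report both ΔF/F and the fraction of each slice's maximum response. Call concentrations apparent values, since brief local transients don't equilibrate with the sensor. If calibration proves unreliable, that normalized fraction still supports the age comparison.

Interleave ages, match expression times and treat the mouse as the replicate. Bring the aged animals once calibration reproduces across two or three pilot mice, ideally after practising NMDG protective recovery on a spare retired breeder.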